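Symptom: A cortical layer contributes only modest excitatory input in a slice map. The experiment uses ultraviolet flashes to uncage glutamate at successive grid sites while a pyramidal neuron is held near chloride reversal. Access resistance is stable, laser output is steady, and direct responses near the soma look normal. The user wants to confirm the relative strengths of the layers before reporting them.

Likely cause: The flash also activates parvalbumin (PV) interneurons, which fire early and can keep presynaptic excitatory cells from spiking. Voltage clamp cannot recover those inputs, and the loss differs by layer, so rescaling fails. GABA-B blockers spare this fast inhibition, and GABA-A blockers cause epileptiform activity.

Remedy: Silence PV cells briefly around each flash.

1. Inject Cre-dependent eNpHR3.0 virus into PV-Cre mice 2–4 weeks ahead. Confirm that expression covers the grid, since it spreads only 0.5–1 mm.
2. Use room-temperature ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Record near −60 mV with cesium gluconate.
3. Begin with 355 nm, 50 mW pulses lasting 0.3–0.8 ms. Visit sites 100 µm apart pseudorandomly, one every 5 seconds.
4. Add full-field 593 nm light from 7 ms before to 60 ms after each flash, through a dichroic that reflects yellow and passes UV. Set an intensity that abolishes evoked spikes in labeled PV cells recorded cell-attached.
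5. Map every neuron with and without yellow light.
6. Sum the amplitudes of EPSCs starting at 3–25 ms, excluding earlier direct responses. Subtract spontaneous rate × mean amplitude × 22 ms.
7. Estimate connectivity from the silenced map and report each layer's silenced-to-control ratio. Measure any spike counts used for normalization under matching light.

Verification: Near −5 mV, IPSCs starting at 2–10 ms should fall by roughly half or more, while later ones largely remain. The EPSC rate should return to baseline within about 10 ms. A longer rise suggests polysynaptic recruitment.

Limits: Evidence is limited and the mechanism is inferred, so rely on your own ratios. Incomplete expression, other interneurons and cut axons leave the silenced map a lower bound. Keep PV cells active if you want net drive with inhibition intact.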